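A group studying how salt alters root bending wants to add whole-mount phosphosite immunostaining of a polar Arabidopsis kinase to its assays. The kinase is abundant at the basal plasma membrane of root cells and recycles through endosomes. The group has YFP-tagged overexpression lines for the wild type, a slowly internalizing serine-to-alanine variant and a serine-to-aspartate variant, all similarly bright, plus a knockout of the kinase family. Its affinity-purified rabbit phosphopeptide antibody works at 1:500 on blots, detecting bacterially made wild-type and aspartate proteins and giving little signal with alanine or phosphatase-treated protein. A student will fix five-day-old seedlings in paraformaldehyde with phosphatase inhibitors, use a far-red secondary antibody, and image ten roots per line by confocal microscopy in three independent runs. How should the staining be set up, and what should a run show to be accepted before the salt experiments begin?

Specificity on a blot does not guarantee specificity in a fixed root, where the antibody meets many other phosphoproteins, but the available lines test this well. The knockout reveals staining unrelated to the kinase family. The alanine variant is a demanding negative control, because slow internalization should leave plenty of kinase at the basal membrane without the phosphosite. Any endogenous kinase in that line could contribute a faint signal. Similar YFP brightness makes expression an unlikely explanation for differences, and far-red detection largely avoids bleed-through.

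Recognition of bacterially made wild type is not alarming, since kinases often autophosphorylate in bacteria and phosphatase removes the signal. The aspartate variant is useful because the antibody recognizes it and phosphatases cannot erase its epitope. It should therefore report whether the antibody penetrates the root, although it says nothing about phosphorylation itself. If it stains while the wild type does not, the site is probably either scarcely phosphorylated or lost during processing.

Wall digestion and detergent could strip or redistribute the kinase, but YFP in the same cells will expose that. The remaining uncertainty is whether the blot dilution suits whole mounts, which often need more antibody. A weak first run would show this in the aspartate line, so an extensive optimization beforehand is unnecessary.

Before wild type is made a required positive, where should its phosphorylated fraction be? YFP reports all of the kinase, while the antibody reports only the modified part. The alanine variant internalizes slowly, which hints that phosphorylation accompanies departure from the membrane. If so, the modified form could be brief and mostly internal, and a bright basal membrane could be unstained in a good run.

The student should process all four lines together, starting at 1:500 with identical confocal settings, and score membrane and interior separately. Wild-type, alanine and knockout seedlings should also be stained after brefeldin A treatment, which should collect recycling kinase inside the cell, as YFP can confirm. A run should be accepted when aspartate staining follows its YFP and the negatives show no comparable pattern. Blank membranes in untreated wild type should not fail it. Salt experiments can begin once treated wild type also gains YFP-associated internal signal in all three runs, with no similar gain in the treated negatives.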